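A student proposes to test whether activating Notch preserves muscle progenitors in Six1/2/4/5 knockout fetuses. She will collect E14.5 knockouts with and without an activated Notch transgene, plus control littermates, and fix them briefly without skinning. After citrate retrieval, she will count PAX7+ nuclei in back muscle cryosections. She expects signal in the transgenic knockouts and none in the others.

**1. What could a quick claim of rescue get wrong?**

It could confuse easier staining with more cells. Progenitors really are drastically reduced in this mutant's back muscle, but citrate can also overlook those remaining while working in littermates. If Notch merely made them brighter, that would resemble preservation. The missed cells, and their recovery with cold acetone, have been seen only informally, so she should check her own material.

**2. How should she check?**

She should skin all groups alike and fix for 15 minutes in room-temperature 4% paraformaldehyde. Serial sections then get pH 6 citrate (15 minutes at 95°C, cooled for 20), acetone (10 minutes at −20°C, air-dried for 10), or both, before blocking in 0.5% Triton with 5% horse serum. Acetone helps if mutant nuclei appear that neither citrate-only nor no-primary sections show.

**3. Which counts should decide whether Notch works?**

She should use counts from a single treatment applied to every group, choosing acetone or the combination if it finds extra cells, and citrate otherwise. She should describe knockouts without the transgene as lacking progenitors only if an independent progenitor marker is negative too.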